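How much of a measurement belongs to the thing it is named after? Immune cells engineered to recognise a viral surface protein release signalling molecules on meeting infected cells. Free virus particles can trigger them too, so the response can overstate cell recognition.

Calipers closed on a small tumour in a mouse's cheek also grip muscle, and can report a respectable volume where hardly any tumour exists. In both cases, something else adds to the reading and the target gets the credit.

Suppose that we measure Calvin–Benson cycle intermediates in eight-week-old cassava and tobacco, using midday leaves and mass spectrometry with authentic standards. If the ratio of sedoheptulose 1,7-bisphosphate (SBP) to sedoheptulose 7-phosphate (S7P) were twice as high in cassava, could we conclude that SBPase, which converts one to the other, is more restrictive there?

Here a whole peak is credited to photosynthesis, so any bystander will swell it. Cycling SBP corresponds to the tumour, and cassava has its equivalent of muscle: about half its SBP signal stays unlabelled in ¹³CO₂. This is probably an inactive pool or an indistinguishable compound, and standards reveal neither. It could create the entire apparent restriction.

Measure the fraction that labels before interpreting the ratio. Supply ¹³CO₂ under growth conditions, freeze-clamp leaves from ten seconds to an hour, and multiply each metabolite's amount by its labelled fraction at the plateau. Report raw and corrected ratios. Otherwise, keep only conclusions that survive without SBP.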